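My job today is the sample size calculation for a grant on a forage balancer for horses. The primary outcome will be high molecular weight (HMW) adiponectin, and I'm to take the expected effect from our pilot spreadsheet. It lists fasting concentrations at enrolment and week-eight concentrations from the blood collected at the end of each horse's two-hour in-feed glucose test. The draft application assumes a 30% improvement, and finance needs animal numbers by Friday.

I can't base the numbers on that 30%. The glucose meal itself commonly adds a fifth to a half to HMW adiponectin, even with total adiponectin steady. The balancer may have done little, leaving our trial badly underpowered.

I'll have any week-eight pre-meal plasma assayed, then recalculate the effect and its variance from resting pairs. Failing that, I'll use the smallest worthwhile difference and the spread of enrolment values, explaining that the pilot cannot isolate a benefit. The new protocol will require sampling before glucose, after at least three hours without feed.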